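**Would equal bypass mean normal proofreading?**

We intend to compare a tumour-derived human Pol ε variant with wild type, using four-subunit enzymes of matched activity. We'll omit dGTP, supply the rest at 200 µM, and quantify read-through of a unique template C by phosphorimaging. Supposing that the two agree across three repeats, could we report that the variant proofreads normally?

**Best answer**

You would be inferring that a function is intact from a lack of difference. Such an inference fails whenever completely losing the function would also make no difference to the readout.

That can happen at template C. Wild-type Pol ε can match even exonuclease-dead enzyme there, largely by inserting A, which might be poorly proofread. Your result would therefore fit both a healthy exonuclease and a useless one, and you could wrongly clear the variant.

Add an exonuclease-dead control and see whether it separates from wild type at C, since labs have not found this consistently. Base your claim on templates with a single A, G or T, using 200 µM of the three remaining dNTPs and a several-hundredfold DNA excess. Report no detectable proofreading defect only if the variant tracks wild type where the dead control clearly bypasses more.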